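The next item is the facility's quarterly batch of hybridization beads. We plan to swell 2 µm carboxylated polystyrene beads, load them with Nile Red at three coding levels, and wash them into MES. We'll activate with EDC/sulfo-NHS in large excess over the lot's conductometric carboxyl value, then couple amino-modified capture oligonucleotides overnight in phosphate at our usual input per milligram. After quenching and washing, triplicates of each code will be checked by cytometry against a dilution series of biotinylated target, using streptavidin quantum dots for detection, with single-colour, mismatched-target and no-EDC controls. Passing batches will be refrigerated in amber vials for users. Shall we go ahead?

For a good bead to light up, we need carboxyls that remain accessible after swelling, oligonucleotide attached through them, and a captured target whose biotin the quantum dots can reach. The conductometric value describes the lot before dyeing, so could swelling make it misleading? It might shift the accessible number, but we only use that figure to set a large reagent excess. A modest shift should hardly matter, and a serious loss would show in the target dilution series.

The active ester will hydrolyse in phosphate, so much of the overnight incubation probably adds little. Still, that competition is normal for this chemistry, neither buffer contributes competing primary amines, and we are using our usual oligonucleotide input. Adsorbed probe could pass for coupled probe, but it would also give signal on the no-EDC beads.

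What about the optics? Nile Red emits broadly, and the brightest code could spill into the quantum dot channel and obscure weak binding. Our single-colour controls measure that, and titrating each code separately reveals any lost sensitivity. Sticky quantum dots or indiscriminate hybridization would show with the mismatched target. Dye could also leach during processing, though it strongly prefers polystyrene to aqueous buffer, and we read the codes after all the washes, in the state users will receive them. Cold, dark storage should preserve that state reasonably well.

The plausible failures would all be visible in checks we already run on the finished beads, before anything is released. We go ahead as planned.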